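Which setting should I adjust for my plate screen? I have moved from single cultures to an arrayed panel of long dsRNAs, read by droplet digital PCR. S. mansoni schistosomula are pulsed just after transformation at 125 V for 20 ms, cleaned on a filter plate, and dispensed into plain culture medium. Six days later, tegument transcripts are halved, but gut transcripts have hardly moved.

Best answer: Most people would raise the voltage, but your filter step is the likelier problem. Larvae this young are silenced mainly by continued exposure, probably because they swallow dsRNA almost from the start. Pulsing and washing removes about half of a tegument transcript and just 0–15% of a gut transcript, whereas soaking removes over 75% of either. Drop the pulse and keep 30 µg/ml dsRNA in every well for all six days. Experience varies among labs, so first try both procedures on a few targets, with matching irrelevant-dsRNA wells.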